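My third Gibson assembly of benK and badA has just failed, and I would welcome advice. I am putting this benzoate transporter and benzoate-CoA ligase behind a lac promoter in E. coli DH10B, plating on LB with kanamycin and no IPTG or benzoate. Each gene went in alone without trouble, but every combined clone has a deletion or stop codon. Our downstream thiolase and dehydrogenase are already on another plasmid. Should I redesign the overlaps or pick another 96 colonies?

I would make the insert bigger. Assemble benK, badA, the thiolase and the dehydrogenase together on one plasmid, or install the downstream pair first. Leaving copies on your other plasmid should be fine.

Your lac promoter is never fully off, and LB brings its own traces of benzoate derivatives. Correct clones probably accumulate benzoyl-CoA, which E. coli cannot degrade, until free CoA runs short. New overlaps or more picking would leave that selection in place. The downstream enzymes use host cosubstrates to make thioesters that hydrolyze more easily, and even weak activity may return CoA fast enough.

Make sure no intermediate carries benK and badA without them. After sequencing, confirm ligase activity in a lysate. Then grow your clone beside a BenK-free control at 0 to 10 mM benzoate, with and without IPTG. Greater inhibition points to working uptake. Both checks matter because losing either function also permits survival.

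The rescue has only qualitative support, and the mechanism is unproven. To probe it, compare recovery of your old assembly on LB and on a defined medium that supports your strain.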